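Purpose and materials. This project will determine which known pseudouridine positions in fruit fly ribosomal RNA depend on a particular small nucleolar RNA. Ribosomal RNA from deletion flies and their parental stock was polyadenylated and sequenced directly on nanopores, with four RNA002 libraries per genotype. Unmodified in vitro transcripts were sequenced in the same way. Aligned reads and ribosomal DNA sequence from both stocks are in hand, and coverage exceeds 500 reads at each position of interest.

The readout will be the U-to-C miscall rate. That measure becomes misleading with RNA004, whose basecalling largely erases the error at real pseudouridines, making Dorado occupancy minus 9-mer background the appropriate score. Our libraries are RNA002, so the signature is expected and the conventional analysis stands.

All samples will share one basecaller version and one set of alignment settings. Positions that vary among ribosomal DNA copies or between stocks will be excluded. At each remaining site, we will divide C calls by the sum of C and U calls, then subtract the corresponding value from the unmodified transcripts. Genotypes will be compared with libraries as replicates and with correction for multiple testing. A site will be called dependent if its excess mismatch is clear in parental flies and falls towards zero in the deletion.

Mismatch will be reported as a relative signal, since its size depends on sequence context. Because performance differs from lab to lab, we will verify that pseudouridines guided by other RNAs remain detectable in both stocks and confirm each loss by chemical mapping.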